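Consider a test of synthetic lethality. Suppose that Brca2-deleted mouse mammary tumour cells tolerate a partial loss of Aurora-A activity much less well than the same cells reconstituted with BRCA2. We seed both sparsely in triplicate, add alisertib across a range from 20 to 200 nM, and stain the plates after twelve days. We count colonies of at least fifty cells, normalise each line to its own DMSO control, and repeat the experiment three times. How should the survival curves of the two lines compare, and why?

A cell must complete about six divisions to form a colony of fifty, so even a modest increase in mitotic failure compounds over twelve days. Normalising each line to its own DMSO control removes baseline differences in plating efficiency, leaving us with the response to the drug.

We might ask whether alisertib is also acting through Aurora-B or Aurora-C. In cells it is roughly a hundredfold or more selective for Aurora-A over Aurora-B, and substantial Aurora-B inhibition generally needs several hundred nanomolar or more. Any contribution would be small and confined to the top of our range, so it could not explain a separation at lower doses. Aurora-C is mainly a germ-cell kinase and is unlikely to matter in these cells. We can therefore read our titration as graded inhibition of Aurora-A.

We expect the Brca2-deleted curve to fall earlier and lie below the reconstituted curve, giving a lower IC50. The gap should be widest at intermediate doses, where the remaining Aurora-A activity is enough for BRCA2-restored cells to form colonies but too little for cells lacking BRCA2.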